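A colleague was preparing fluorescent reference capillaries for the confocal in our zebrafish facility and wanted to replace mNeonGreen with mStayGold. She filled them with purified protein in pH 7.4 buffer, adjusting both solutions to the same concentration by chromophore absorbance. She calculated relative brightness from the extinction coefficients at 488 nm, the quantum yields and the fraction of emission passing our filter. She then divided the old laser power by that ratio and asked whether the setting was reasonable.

Her calculation is appropriate. Predictions of this kind become unreliable when an animal has to make the protein, because signal then depends on how much folds, matures and persists. That is why a switch to mStayGold in day-old, mRNA-injected zebrafish calls for brightness measured in the embryos, where it is only about as bright as mNeonGreen.

Her capillaries contain purified protein, and matching by chromophore absorbance gives them equal concentrations of mature molecules. No expression step stands between the constants and the signal. The relevant differences are how well each molecule absorbs at 488 nm, how efficiently it emits, and how much of that emission reaches the detector. She has accounted for these.

She should go ahead with the new power equal to the old power divided by her calculated ratio, keeping gain, pinhole and dwell time unchanged and staying below saturation. An ordinary first image will show whether the intensity falls in the desired range. There is no reason to add an embryo calibration or a red reference protein.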